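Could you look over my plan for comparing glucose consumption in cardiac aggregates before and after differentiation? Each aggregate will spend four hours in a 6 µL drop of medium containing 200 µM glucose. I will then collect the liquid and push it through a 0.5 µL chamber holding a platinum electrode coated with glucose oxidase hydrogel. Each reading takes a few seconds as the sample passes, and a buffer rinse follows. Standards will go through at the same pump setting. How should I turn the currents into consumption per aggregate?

An ordinary calibration line will do this job. Glucose oxidase electrodes can read too high when they sit for a long time in a few microliters of still liquid, where the hydrogen peroxide they make collects and adds current. Your samples meet the enzyme for only seconds, in moving liquid, and the chamber is rinsed afterward. Peroxide has no time to gather, and samples and standards are read under the same conditions.

1. Prepare standards in your culture medium, from zero to somewhat above 200 µM. Run them through the chamber and fit I = I0 + S·C, where I0 is the background current and S is the slope.

2. Incubate drops without aggregates beside the culture drops, in the same humidified dish. These account for changes that have nothing to do with the cells.

3. At four hours, measure the volume of each drop, for example in a calibrated capillary. Evaporation concentrates the remaining glucose and would otherwise hide some consumption.

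4. Pass enough sample to displace the rinse buffer completely, read the current at the same point as for the standards, and calculate C = (I − I0)/S.

5. Repeat the standards after the samples to track any loss of sensitivity.

6. Multiply concentration by volume to get the glucose left in each drop. Micromolar times microliters gives picomoles. Subtract the amount in each culture drop from the mean amount in the empty drops, and divide by four hours.

The result is an average over the incubation, so shorten the interval if the aggregates use up most of their glucose. Record their sizes too, so that growth is not mistaken for a metabolic shift. Go ahead and convert your currents directly with the calibration line.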